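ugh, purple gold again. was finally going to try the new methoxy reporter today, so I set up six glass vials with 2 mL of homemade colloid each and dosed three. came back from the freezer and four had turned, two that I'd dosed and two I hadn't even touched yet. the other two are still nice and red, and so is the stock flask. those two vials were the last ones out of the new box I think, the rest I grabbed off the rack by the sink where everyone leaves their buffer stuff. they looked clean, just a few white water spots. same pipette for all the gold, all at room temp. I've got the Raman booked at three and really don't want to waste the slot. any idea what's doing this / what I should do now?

My bet is dried buffer salt in the vials from the sink rack. Salt screens the charge that keeps gold particles apart, and those white spots could easily be enough in 2 mL. Two undosed vials turned and the stock is still red, so the colloid is probably fine. By your count, one of the red vials was dosed too, which is encouraging for the reporter.

Set the purple ones aside, since they won't recover, and take fresh vials from a new box. Rinse them three times with ultrapure water and once with a little colloid, then add 2 mL to each and watch for five minutes before dosing. To confirm the cause meanwhile, put some gold in another spotted vial. If it turns in the clean vials as well, switch to new plastic tubes and a fresh pipette or tip.

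Add the reporter while mixing, keeping one vial undosed and giving another just the solvent. Assuming it's a thiol, around 1 µM final is a reasonable start, with ethanol at about 1% or less and 30 to 60 minutes to bind. If only the reporter vials turn this time, cut the dose five- to tenfold. If it's 4-methoxythiophenol, its electron-donating group leaves citrate gold with less charge, so try the nitro or cyano version if it keeps turning or crashes when spun. Keep your surviving dosed vial as a backup if time gets short.

Take the dosed purple vials to the Raman too, because aggregates often give the strongest SERS and will show you where the bands are, though their intensities won't be comparable. An undosed purple one makes a useful background. Well-dispersed red gold may give very little signal even with reporter bound, so bring some 1 M NaCl. If a sample looks blank, add 20 to 50 µL per mL to an aliquot and measure within a few minutes, as the colour shifts.

After today, keep a separate set of vials for gold, well away from that rack.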